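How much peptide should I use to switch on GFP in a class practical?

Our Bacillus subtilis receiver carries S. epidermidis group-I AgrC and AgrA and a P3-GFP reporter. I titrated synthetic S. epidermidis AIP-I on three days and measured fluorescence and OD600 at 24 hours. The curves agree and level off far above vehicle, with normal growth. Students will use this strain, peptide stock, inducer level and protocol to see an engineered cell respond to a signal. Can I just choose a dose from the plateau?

Yes, your titration answers that question directly.

These receivers can mislead when they are used to predict what a peptide does in staphylococci. Some noncognate AIPs that inhibit the native species activate B. subtilis reporters, and response sizes can differ between hosts. Your students will add the cognate peptide to the very strain you calibrated, under the same conditions, so you are making no such prediction. Your curves also show that background from AgrA leaves plenty of room to see a response.

Subtract the medium blanks, divide fluorescence by OD600, and plot the result against log peptide concentration. Fit a sigmoidal curve and pick a dose comfortably on the plateau, perhaps two or three times the concentration at which it flattens, within the range you tested. Small pipetting errors will then barely affect the outcome.

Give each group a medium blank and an induced vehicle control with matched solvent, and keep the 24-hour reading. You do not need competition assays or a staphylococcal reporter for this practical.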